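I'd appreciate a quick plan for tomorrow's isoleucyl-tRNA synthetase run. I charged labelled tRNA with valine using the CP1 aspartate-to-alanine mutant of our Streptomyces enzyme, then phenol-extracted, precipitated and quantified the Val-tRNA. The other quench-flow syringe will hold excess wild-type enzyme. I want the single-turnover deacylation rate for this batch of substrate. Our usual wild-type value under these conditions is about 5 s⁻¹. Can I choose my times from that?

Yes, use 5 s⁻¹. You would allow for a slower reaction if you were timing synthesis by the aspartate-to-alanine mutant, since that substitution can slow aminoacylation as well as disable editing. Here the mutant only made the substrate, and the phenol extraction removed it. The enzyme being timed is wild type, and the speed at which the Val-tRNA was made has no bearing on its hydrolysis.

Your expected half-life is 0.693/5 s⁻¹, or about 140 ms. Take a zero point, quench at roughly 35, 70, 140, 280 and 550 ms, and add a 2 s endpoint. Keep the substrate cold and mildly acidic until you need it, and run a control without enzyme to measure spontaneous hydrolysis in the reaction buffer.

Plot the remaining Val-tRNA and fit y = y₀ + A exp(−kt). Make sure the decay has flattened by the endpoint, then repeat with twice as much enzyme. If k holds steady, binding is not limiting, and you can report it as the deacylation rate and compare it directly with your usual value.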